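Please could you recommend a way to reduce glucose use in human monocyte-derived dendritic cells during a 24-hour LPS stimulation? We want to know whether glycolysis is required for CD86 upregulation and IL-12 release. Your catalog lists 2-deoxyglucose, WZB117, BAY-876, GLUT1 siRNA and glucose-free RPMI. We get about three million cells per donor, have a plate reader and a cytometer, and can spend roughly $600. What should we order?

Order glucose-free RPMI and 2-deoxyglucose. Glucose withdrawal with add-back is the cleanest test, while 2DG gives a rapid block that also limits use of the cells' glycogen stores. You will also need dialyzed FBS, since ordinary serum supplies glucose. Reserve the remaining budget for an IL-12p70 ELISA, CD86 antibody, viability dye and lactate assay, pricing the ELISA first as the largest expense.

Plate 100,000 cells in 200 µL and compare 10, 1 and 0 mM glucose, plus 10 mM glucose with 2 or 10 mM 2DG. Start treatments an hour before adding 100 ng/mL LPS. Triplicates with and without LPS would use all three million cells, so run duplicates and aim for at least four donors.

At 24 hours, measure CD86 on live cells, and IL-12 and lactate in the supernatant. LPS alone often induces little IL-12p70, so pilot adding 20 ng/mL IFN-gamma.

Agreement between the two approaches, with lower lactate and preserved viability, would be good evidence. An effect of 2DG alone needs care because it also disrupts N-glycosylation. Rescue by about 1 mM mannose, with lactate still low, would point to that explanation.

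BAY-876 is the best follow-up if you want to test GLUT1 specifically, although other transporters may compensate. WZB117 is less selective, and siRNA costs cells and can itself activate them.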